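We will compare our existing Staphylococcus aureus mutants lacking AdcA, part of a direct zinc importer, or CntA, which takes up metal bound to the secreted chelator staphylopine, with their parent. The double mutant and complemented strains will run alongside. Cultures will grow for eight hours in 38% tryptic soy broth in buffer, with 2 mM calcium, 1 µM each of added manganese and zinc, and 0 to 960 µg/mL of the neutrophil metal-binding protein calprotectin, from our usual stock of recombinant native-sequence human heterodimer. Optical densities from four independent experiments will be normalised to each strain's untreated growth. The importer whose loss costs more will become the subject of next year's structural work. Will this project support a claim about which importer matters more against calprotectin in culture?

Calprotectin withholds manganese as well as zinc, so my first question is whether manganese starvation could distort the ranking. All these strains retain the manganese importers MntABC and MntH and face the same medium, so that burden is shared. Staphylopine can carry other metals, but the claim concerns which importer matters against calprotectin, and that holds without attributing every effect to zinc.

Next I wonder whether the doses span a useful range. The heterodimer is about 24 kDa, so 960 µg/mL is roughly 40 µM, with two transition-metal sites per dimer. That gives 80 µM of sites against 1 µM of added zinc and the several micromolar likely to come from diluted broth. The 2 mM calcium supports the high-affinity form, and native-sequence protein has no histidine tag to add stray binding. The titration should therefore run from sufficient metal to severe restriction, giving the mutants room to separate.

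A mutant might also grow poorly for reasons unrelated to calprotectin. Dividing by its own untreated growth accounts for a baseline defect, while complementation would expose a secondary mutation or an effect on neighbouring genes. An eight-hour density combines lag, rate and yield, but a loss in any of these is a real cost, and four independent experiments will show whether the gap is reproducible.

Finally, each importer could cover for the other, and the CntA mutant may still secrete staphylopine that it cannot recover. Both are real consequences of losing an importer, which is the stated basis for choosing one. The double mutant will reveal redundancy if either single mutant looks unaffected, so a mild phenotype will still be interpretable.

Yes, I am confident that this design can support a claim about which importer matters more against calprotectin under these culture conditions. Go ahead as planned.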